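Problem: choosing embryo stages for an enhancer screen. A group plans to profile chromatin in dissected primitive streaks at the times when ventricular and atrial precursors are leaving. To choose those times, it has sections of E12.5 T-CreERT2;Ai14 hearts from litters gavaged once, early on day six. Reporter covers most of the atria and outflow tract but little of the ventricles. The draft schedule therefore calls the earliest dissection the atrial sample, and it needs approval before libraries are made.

Hold the schedule, because the samples could be named backwards. Tamoxifen at about 0.08 mg/g acts within two hours and remains active for at least 24. T is weaker when ventricular precursors exit than a few hours later, when atrial and outflow precursors do. An early dose can therefore label the later cells about three times more completely. Dosing a day before T appears gives sparse label, and neither that nor a lower dose is known to be selective.

1. Stain embryos from mid-streak to early-bud stages together for the oestrogen receptor domain. Image them identically and quantify nuclear signal. A rise predicts bias towards later cells.

2. Establish onset using nuclear Cre and PCR for the recombined allele. Dose before driver expression to obtain a lower bound on persistence.

3. Mate for two hours, call that E0, and stage parallel litters by morphology, since embryos of equal age vary widely.

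4. Determine the order by delaying the dose across litters. This is the decisive step. Divide labelled by total myocardial area for each chamber, and compare within hearts. The chamber that loses label first has the earliest precursors. Try E7 plus 7 hours, which should largely spare ventricles, and four hours later, when atrial and outflow label should also be fading. Base your dissections on this order and the staged litters.

5. If you need early cells marked directly, induce Foxa2-CreERT2 at E6 plus 21 hours to spare the atria. Expect about a tenth of the ventricular myocardium to label, with some blank hearts and additional label in outflow tract, endoderm and axial mesoderm.

6. Confirm atrial exclusion at E12.5, since the early heart tube cannot show it. Low coverage may reflect poor recombination and does not establish a small contribution.

These timings rest on limited evidence at one dose, and the link between Cre abundance and efficiency is correlative. Verify them in your colony before making libraries.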